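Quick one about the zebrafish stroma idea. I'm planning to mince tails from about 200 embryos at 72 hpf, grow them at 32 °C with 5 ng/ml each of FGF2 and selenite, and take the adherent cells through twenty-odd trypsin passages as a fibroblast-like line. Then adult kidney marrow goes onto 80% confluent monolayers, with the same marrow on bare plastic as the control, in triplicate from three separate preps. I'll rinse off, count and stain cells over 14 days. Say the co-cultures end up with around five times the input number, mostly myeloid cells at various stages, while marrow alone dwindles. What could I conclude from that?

Let's start with what we actually count, which is anything that rinses off the well. The stain tells us whether those cells look like blood, but not where they came from. So we ask what we would collect if the marrow did not expand at all.

One candidate is embryonic blood, since tails at 72 hpf contain the caudal haematopoietic tissue. But we have selected adherent cells through twenty-odd passages. Even at one-to-two splits, that dilutes nondividing passengers about a millionfold. To explain our result, blood progenitors would have to renew throughout that process and then shed several times the marrow input, having gone unnoticed in a fibroblast-like line. That is very unlikely, and rinsing a stroma-only well would be a cheap confirmation.

The other candidate is detached stroma. We may collect some, but it would have to make up much of the harvest to create a fivefold rise. Large fibroblast-like cells would not pass for a series of maturing myeloid cells on a stained slide. If the line offered no support, we would see dwindling marrow and a few stromal cells. Survival alone could at most preserve the input number.

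So we can conclude that the line supports the survival and proliferation of adult kidney marrow blood cells, with mainly myeloid output, and the range of stages fits continuing differentiation from progenitors. That makes it a useful supportive stroma. We have not shown stem cell self-renewal, which would need transplantation, or established whether the support depends on contact, matrix or secreted factors.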